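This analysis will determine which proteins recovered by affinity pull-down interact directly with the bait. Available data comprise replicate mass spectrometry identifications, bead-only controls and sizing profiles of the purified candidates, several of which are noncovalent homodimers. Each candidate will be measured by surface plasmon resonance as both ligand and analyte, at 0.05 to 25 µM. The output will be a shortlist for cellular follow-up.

Homodimers that are negative in both orientations will be retested as monomers before exclusion. A bait can capture free subunits from lysate through their dimerization surface, which remains covered in either intact orientation.

Each such candidate will be sparsely amine-coupled with light activation. Glycine at 10 mM will be applied for 30 to 60 seconds, using the mildest effective pH from 3 down to 2. Dissociation will count as verified only when the immobilized response settles at about half its original value in running buffer. The bait series will then be repeated, with expected one-site Rmax calculated as remaining response × bait mass / subunit mass.

Candidates will be retained if either form binds specifically and with concentration dependence, and that form will be recorded. Exclusion requires negatives in both orientations and on verified monomer. Negatives without verified dissociation will be classed as unresolved.

Because support for this approach is limited to one protein pair, every positive will be checked against unrelated analytes and an unrelated acid-treated surface. No conclusion about native folding or cellular function will be drawn.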